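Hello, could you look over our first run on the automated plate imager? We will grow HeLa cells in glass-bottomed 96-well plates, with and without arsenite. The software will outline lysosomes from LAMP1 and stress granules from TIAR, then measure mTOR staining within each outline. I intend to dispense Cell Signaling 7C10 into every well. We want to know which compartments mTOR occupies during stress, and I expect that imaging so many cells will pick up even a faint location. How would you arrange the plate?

The biggest improvement is to divide the wells between two mTOR antibodies. After arsenite, HeLa cells stained with 7C10 show late endosomes and lysosomes, but those stained with another mTOR antibody show stress granules. Imaging more cells cannot recover a pool that your antibody fails to stain, and neither can validating 7C10 by knockdown.

First, match reagents to compartments. Use 7C10 for the LAMP1 outlines. For the TIAR outlines, order an antibody reported to detect mTOR in granules, the likely option being Santa Cruz sc-1549-R.

Second, handle the plate uniformly. Withdraw serum overnight and treat the stress wells for one hour with 500 µM sodium arsenite. Fix everything with 4% paraformaldehyde, then permeabilize with 0.2% Triton X-100. This preparation lets you see both patterns.

Third, lay out neighboring sister wells that differ only in the mTOR antibody. The two are both rabbit, so an ordinary secondary would merge their signals in a shared well. Stain every well for LAMP1 and TIAR, and measure both sets of outlines with each antibody. Inspect some images yourself as well. In most cells, the lysosomes gather next to the nucleus and the granules lie outside that cluster.

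Fourth, export the results by antibody and compartment, without averaging across antibodies. If only one gives signal in a compartment, say that the finding depends on the antibody. Don't let the software turn low 7C10 intensity into a call of "no mTOR," or convert the two antibodies' intensities into shares of total mTOR.

Finally, the granule antibody could be cross-reacting with another granule protein, although the entry of mTOR's partner Raptor into granules argues for a true pool. Knockdown of mTOR is a reasonable check if you will build a claim on that signal. Reserve a few wells for mTOR siRNA, and run the plate in the paired layout.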